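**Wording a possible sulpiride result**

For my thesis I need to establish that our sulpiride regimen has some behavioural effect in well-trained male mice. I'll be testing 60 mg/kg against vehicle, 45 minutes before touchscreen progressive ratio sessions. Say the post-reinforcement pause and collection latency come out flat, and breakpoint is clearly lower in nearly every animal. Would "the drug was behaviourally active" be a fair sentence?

Use that sentence, backed by the ordinary comparison with vehicle. A clear drop in breakpoint is a behavioural effect, and flat latencies don't cancel it.

Sulpiride can mislead people when breakpoint stays flat as well, since mice may be moving less despite normal-looking scores. Calling the drug inactive, or saying anything about spared movement, therefore takes a separate look at activity. You would have a positive result and be claiming only that the drug did something. Give the breakpoint reduction with its confidence interval, and call that regimen active.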